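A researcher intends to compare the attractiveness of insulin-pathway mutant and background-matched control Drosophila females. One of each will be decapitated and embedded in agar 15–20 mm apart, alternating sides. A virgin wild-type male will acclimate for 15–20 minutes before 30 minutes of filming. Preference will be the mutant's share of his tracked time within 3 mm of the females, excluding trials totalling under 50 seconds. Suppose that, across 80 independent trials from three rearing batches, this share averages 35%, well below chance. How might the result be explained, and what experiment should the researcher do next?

I first want to know whether time near a female means courtship, since the tracker records only position. With two immobile targets and a virgin male, sustained proximity is usually orienting, tapping and singing. Random resting or wandering should fall about equally around both, particularly with sides alternated, and would pull the share towards 50%. To create a 35:65 split, males would have to linger nearly twice as long beside controls for some nonsexual reason. That seems unlikely, and scoring wing extension in a few existing videos would confirm it.

The assay also works most simply when the two females are physically alike, and insulin-pathway mutants are often small. If the zone is drawn from the body outline, a shorter female gets a smaller zone, but I roughly estimate only a 10 to 20% difference in area, well short of what is needed. A fixed radius from her centre removes that difference. Size could matter biologically, though, because males tend to favour larger females. That would be a cause of lower attractiveness and would leave the preference itself valid. Decapitation largely removes differences in female behaviour as an explanation.

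I would read the result as the mutant females being less attractive. My leading explanation is an altered cuticular hydrocarbon blend, since insulin signalling influences lipid metabolism and ovarian state, and males assess those compounds at close range. Body size is the main alternative.

Next I would transfer hexane extracts from mutant or control females onto otherwise identical, size-matched females lacking oenocytes, and repeat the same choice assay. I would match total hydrocarbon loading, check the transfer and composition by GC/MS, and include solvent-only targets. If males again favour the control extract, the blend is sufficient to explain a preference. If they do not, I would compare loads at their natural levels and then test size using small wild-type females.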